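Living things bring their past into an experiment, however uniform the final test.

Azide, an energy poison, slows particles inside yeast much more when added directly than when given after a sugar-free wash, although dose and final medium match. Direct addition probably acidifies the cells more, but why washing protects them is unknown.

Killifish tested in warm water and then kept cold for weeks still tolerate more heat than fish that began in the cold. They may adjust slowly, or stay hardened by earlier heat trials. In both cases, matching the present leaves an earlier difference at work.

**Exercise**

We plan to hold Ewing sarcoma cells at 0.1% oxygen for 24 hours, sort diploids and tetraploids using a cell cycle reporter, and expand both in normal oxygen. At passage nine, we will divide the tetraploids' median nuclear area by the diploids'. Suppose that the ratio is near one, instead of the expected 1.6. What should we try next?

**Solution**

The denominator has a past of its own, and earlier treatment can act long after conditions are restored. Hypoxia corresponds to the wash or the warm tank, and expansion to the common test conditions. Unlike a lingering tolerance, however, this effect emerges late, so more recovery time is no remedy. In one such line, exposed diploids start with normal nuclei and enlarge over six to ten passages, possibly through failed cell division. Never-hypoxic diploids stay unchanged. A ratio of one can therefore conceal two enlarged populations.

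Sorting does not undo exposure, so repeat with both fractions from exposed and unexposed cultures. Measure them after sorting, every few passages and at passage nine, confirming ploidy by DNA cytometry. Divide by the passage-matched, unexposed diploids, and use the early measurements to establish which fraction moved.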